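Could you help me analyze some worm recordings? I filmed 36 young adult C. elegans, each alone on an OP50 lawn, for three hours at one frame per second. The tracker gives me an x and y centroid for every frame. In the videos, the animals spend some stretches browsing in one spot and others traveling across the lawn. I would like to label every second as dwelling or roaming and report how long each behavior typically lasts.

Fit a hidden Markov model with Student's t emissions, one covariance shared by the states, and a fixed switching penalty. Even log-transformed movement contains outliers, and Gaussian emissions treat a single one as enough evidence to change state, chopping minutes of behavior into seconds. The t distribution limits what one frame can prove.

1. Calculate successive velocities v₁ and v₂. Set a reversal flag r = 1 when v₁·v₂ < 0. Skip turning angle, which is noisy in slow worms and mostly records reversals.
2. Calculate speed and acceleration, using |v₂−v₁|/Δt normally and |v₂+v₁|/Δt at reversals. Their correlation helps identify dwelling.
3. Track an immobilized worm to measure the noise in each, and transform both by asinh(value/noise).
4. Give each state a mean μ, covariance C and reversal probability p. For your two features x, use P(x,r) ∝ pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−7/2), where S = 0.6C and q = (x−μ)ᵀS⁻¹(x−μ). This has five degrees of freedom.
5. Fix the switching probability at Δt/τ, starting with τ = 86,400 s. This is an evidence threshold and still allows minute-long bouts. Try 300 s for faster changes.
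6. Fit one state, then split it into two copies with slightly different speeds.
7. Run forward-backward and update p, μ and C as posterior-weighted moments. Repeat to convergence with C pooled and transitions fixed.
8. Run one unconstrained pass for separate covariances and transition rates, and label each frame by its most probable state.
9. Shuffle the feature vectors in time and refit. One state should dominate, with little switching.

Report durations at several values of τ, since they can shift severalfold. Compare worms under common state definitions, but also fit each alone. Evidence on how badly Gaussians fail across rigs is thin, so check both versions against some video. Expect this method to miss events lasting only a frame or two.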